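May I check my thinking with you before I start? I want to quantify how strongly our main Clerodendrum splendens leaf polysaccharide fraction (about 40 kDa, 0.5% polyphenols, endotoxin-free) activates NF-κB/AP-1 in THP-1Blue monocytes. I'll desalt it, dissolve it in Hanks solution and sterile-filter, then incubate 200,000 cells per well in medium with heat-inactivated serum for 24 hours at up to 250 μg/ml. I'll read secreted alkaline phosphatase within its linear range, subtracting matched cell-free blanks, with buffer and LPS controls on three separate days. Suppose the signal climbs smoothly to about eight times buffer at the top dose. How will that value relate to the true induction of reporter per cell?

The phosphatase accumulates in the medium, so your reading reflects output per cell multiplied by the number of cells secreting over the 24 hours. You are seeding equal numbers, so the question is whether treatment changes that number enough to matter. THP-1 cells double roughly every two days, and activation tends to slow them. Even complete arrest would leave the treated wells only about 15–25% behind the controls when averaged over the incubation. That would make you underestimate induction slightly, and extra growth could come nowhere near producing an eightfold rise. A smooth climb to the top dose also gives no hint of serious toxicity.

Could the fraction distort the readout itself? At 250 μg/ml, 0.5% polyphenols comes to only 1.25 μg/ml, which is diluted further in the detection reagent and is unlikely to inhibit the enzyme appreciably. Your matched cell-free blanks remove any colour or phosphatase activity from the sample and medium, heat inactivation lowers the serum background, and you are reading within the linear range. With the material desalted and endotoxin-free, the response can reasonably be credited to the fraction.

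So your value should track the true induction closely. You can report about eightfold induction of the NF-κB/AP-1 reporter at 250 μg/ml, as an average per cell over 24 hours, with the spread across your three days.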